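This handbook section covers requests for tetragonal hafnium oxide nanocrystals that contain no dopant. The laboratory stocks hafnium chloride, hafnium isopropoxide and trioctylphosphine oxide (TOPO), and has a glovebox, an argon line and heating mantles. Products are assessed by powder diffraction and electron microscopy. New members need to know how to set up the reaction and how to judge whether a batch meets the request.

Most people would first stir everything together and heat gradually to 340 °C. That yields monoclinic rods, apparently because growth starts during the warm-up. Use this order instead.

1. Premix 2 mmol of each hafnium compound in the glovebox and seal the powder, since both are sensitive to moisture.
2. Preheat 10 g of degassed TOPO alone under argon to 340–390 °C. This is the decisive step, because it spares the precursors the slow passage from 200 to 340 °C. Choose 390 °C for somewhat smaller crystals of the same phase.
3. Add the powder all at once with brisk stirring, so that it all meets fully heated solvent. Use an argon counterflow, a shield and a hood, since the vapors are flammable and corrosive.
4. Maintain the temperature for an initial two hours, taking aliquots because the best duration is not established. Cool to around 80 °C and wash with acetone to remove excess TOPO.
5. Confirm the phase by diffraction and look for nearly round particles. Image gently, because an intense electron beam can turn them monoclinic.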